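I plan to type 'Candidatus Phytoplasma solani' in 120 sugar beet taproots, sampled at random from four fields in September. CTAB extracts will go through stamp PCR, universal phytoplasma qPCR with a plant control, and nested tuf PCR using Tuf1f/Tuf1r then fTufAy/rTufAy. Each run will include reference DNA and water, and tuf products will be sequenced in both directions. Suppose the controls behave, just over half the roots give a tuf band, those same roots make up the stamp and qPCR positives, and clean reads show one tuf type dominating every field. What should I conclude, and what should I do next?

My main worry with nested tuf PCR would be that the primers miss a divergent phytoplasma, making one type look dominant because it is the only one they amplify. That would leave roots positive by universal qPCR but negative for tuf, and I have none. Stamp picks out the same roots too, so a substantial hidden group is unlikely. Inhibition by taproot extracts is a poor explanation for the negatives because the plant control amplified, although very low or patchy infections could still escape all three assays.

Carryover in the nested reaction could also produce one sequence everywhere. However, my water controls are clean, and stray tuf amplicons would not make those same roots positive at two other loci. Cross-contamination during extraction could affect all three, but it would have to be extensive to explain about half the roots across four fields, and nothing here points to it. Clean reads in both directions argue against evenly mixed infections. A minor variant could hide beneath the main trace, but that would not change which type dominates.

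The remaining risk is overinterpretation. Tuf is conserved, so a shared type need not mean one strain, one vector or one reservoir. With about thirty roots per field, small differences in prevalence mean little, and September sampling could omit plants that died earlier. I also have not tested whether this organism caused any symptoms.

I can reasonably conclude that just over half the sampled roots carry detectable 'Ca. P. solani' and that one tuf type predominates in these four fields this season. I see no reason for new primers or repeat extractions. I will name the type by aligning the full consensus sequences with references, deposit representatives of each variant, and write up prevalence and type counts by field with binomial confidence intervals.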